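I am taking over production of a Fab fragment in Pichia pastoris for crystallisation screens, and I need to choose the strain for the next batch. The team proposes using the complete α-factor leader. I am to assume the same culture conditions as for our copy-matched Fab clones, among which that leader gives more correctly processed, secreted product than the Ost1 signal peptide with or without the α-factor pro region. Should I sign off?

Most people would reach for the complete α-factor leader, and here I agree. I would reconsider if secretion were poor, processing incomplete or the choice untested. With superfolder GFP, both Ost1 designs beat it in Pichia, and in wild-type baker's yeast, adding the pro region to Ost1 lowers output. But rankings change with the lab and the protein, so what counts is a copy-matched check of all three on our own product. We have exactly that, with processing included. I will sign off on the complete α-factor leader.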